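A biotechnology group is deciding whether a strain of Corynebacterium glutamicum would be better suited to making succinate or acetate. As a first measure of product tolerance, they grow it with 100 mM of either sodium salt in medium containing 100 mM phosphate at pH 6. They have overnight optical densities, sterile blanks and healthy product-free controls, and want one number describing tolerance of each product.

Start from what produces a reading. With acid a and buffer concentration b, write the blank-corrected density as

Y(a,b) = Y₀ × A(a) × B(b) × J(a,b).

Here Y₀ is growth with neither addition, A and B are their separate effects, and J is whatever happens only in combination. By definition, J = 1 when either is missing.

The product-free control measures Y₀ × B, so its health says nothing about J. Dividing by it gives

R(a,b) = A(a) × J(a,b).

The group wants A but has measured A × J. A small enough J makes a mildly helpful acid look strongly inhibitory. Only b = 0 isolates A, and intermediate levels reveal where J starts to matter. The procedure follows.

1. Grow three independent cultures with each acid, and with neither, at 0, 10, 50 and 100 mM phosphate, alongside blanks.

2. Adjust every finished medium to pH 6. Measure pH before inoculation and after growth, since drift can also move R.

3. Calculate R within each phosphate level. Fit log Y against acid, buffer and their interaction, which represents log J. Report cultures with no growth separately.

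4. Calculate ionic strength, a possible source of J, as I = ½Σcz², summing molar concentration times squared charge over all ions, including counterions and titrant. Use base/acid = 10^(pH − pKa) for each dissociation. Acetate adds about 0.10 M, succinate 0.25 M and the strongest phosphate 0.13 M. Because charge is squared, equalizing sodium cannot be relied on to equalize I. Instead, run separate sodium chloride controls matching each acid's I, and test each acid with sodium chloride replacing phosphate at equal I.

5. Quote R at the lowest buffer level holding pH within 0.2–0.3 units, provided neighboring levels agree. Otherwise, give every R with its final pH.

Evidence for such interactions is narrow and their cause is unsettled. These steps show whether one occurs in this organism.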